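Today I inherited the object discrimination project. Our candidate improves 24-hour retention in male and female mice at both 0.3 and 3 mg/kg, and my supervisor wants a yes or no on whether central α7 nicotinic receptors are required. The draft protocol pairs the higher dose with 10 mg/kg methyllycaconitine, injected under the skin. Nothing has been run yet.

What would I conclude if retention stayed high? At first I took this for a strong test, but I was wrong. So little methyllycaconitine gets into the brain that it might tie up only a sixth of the receptors. About 20% more agonist would overcome that. I could get a yes from this design, but never a trustworthy no.

I need demonstrated brain occupancy near 98%, which NS-6740 should deliver at 10 mg/kg subcutaneously. Neither estimate is well replicated, and other groups' results conflict, so I'll measure both blockers in about four extra mice each, keeping our route and timing. From forebrain α7 radioligand binding, I'll calculate 100 × (1 − specific binding after blocker/specific binding after vehicle).

I'll also switch to 0.3 mg/kg of candidate, provided it works reliably, since excess agonist competes against the blockade. NS-6740 will go in 40 minutes before training, with the candidate following ten minutes later.

Before interpreting anything, I need to see that NS-6740 suppresses our candidate's α7 currents, misses its other targets, defeats a standard agonist, and has no effect of its own on retention or exploration. Then a lost benefit supports α7, and a surviving one argues against α7 channel activation.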